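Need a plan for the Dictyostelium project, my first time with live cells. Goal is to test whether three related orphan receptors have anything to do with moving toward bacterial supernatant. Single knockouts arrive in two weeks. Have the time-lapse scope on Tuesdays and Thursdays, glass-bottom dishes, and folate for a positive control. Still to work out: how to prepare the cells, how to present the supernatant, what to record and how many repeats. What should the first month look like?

I'd use vegetative cells in an under-agarose assay, and spend the first fortnight getting the parent strain to follow folate reliably. Under-agarose gradients are cheap, last for hours and keep cells flat for tracking.

1. In week one, learn the culture using the knockouts' own parent. Grow axenic strains in HL5 at 22°C, below about 4 million cells per mL, and freeze stocks. Wash twice in KK2 buffer and use promptly, since several hours of starvation switches cells toward cAMP sensing. Pour a thin layer of about 1% agarose in buffer and cut troughs about 5 mm apart. Load cells at roughly a million per mL in one, and 0.1 mM folate or buffer in the next.
2. In week two, test supernatant neat, at 1:10 and at 1:100. Incubate washed Klebsiella or E. coli in buffer for several hours, spin, filter and check the pH. Freeze one batch in aliquots, and pick the weakest dilution giving a clear response.
3. In week three, expand, freeze and verify the knockouts, then run a pilot.
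4. In week four, start comparisons, with the parent in every session and supernatant, folate and buffer for each strain. Aim for at least three independent days per mutant, which will run into month two.

Once cells have moved under the agarose, usually within an hour or two, record 10x phase contrast every 30 seconds for an hour. Keep the stage near 22°C, as lamp heat harms them. Track 30 to 50 cells per condition in Fiji's TrackMate, reporting speed and chemotactic index (distance gained toward the source divided by path length). Days are your replicates.

If folate responses are weak, grow the cells on bacteria and wash thoroughly. If they won't go under the agarose, try a Dunn chamber.

Normal folate chemotaxis with a poor supernatant response is your interesting result. A negative won't exclude a role, because the receptors may be redundant or folate in the supernatant may mask their contribution.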